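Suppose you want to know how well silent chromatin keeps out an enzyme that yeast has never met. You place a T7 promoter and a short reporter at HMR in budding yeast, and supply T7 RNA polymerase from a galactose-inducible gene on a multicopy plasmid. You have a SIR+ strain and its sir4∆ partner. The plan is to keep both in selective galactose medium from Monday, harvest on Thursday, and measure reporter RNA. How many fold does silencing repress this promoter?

The number you get depends on how you grow the cells, and Monday's choice of medium would hide most of the effect. Two hours after galactose is added, silencing represses this promoter about 200-fold. In cells grown continuously in galactose, it represses only about 2.5-fold. You would call a strong block weak.

Nobody knows why. Abundant polymerase might catch the promoter during brief openings, or growth history might matter, especially reaching stationary phase with polymerase present. The leak does creep upward after induction, but it stays small over eight hours, so don't assume that exposure time explains everything.

Here is what you do. Grow both strains without galactose, in 2% raffinose with plasmid selection, to an OD600 of about 0.7. Take an uninduced sample. Add prewarmed 20% galactose to a final 2%, and sample over the next few hours, topping up with galactose medium to hold the density steady. In sir4∆ cells, transcripts appear by 30 minutes and peak near four hours. Make your comparison at two hours, having confirmed that the sir4∆ signal is strong by then.

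Next, extract total RNA and run RT-qPCR with random primers. A protein assay won't help, because these transcripts give no detectable functional protein. Normalize to ACT1, and divide the sir4∆ value by the SIR+ value. That is your fold repression. If the SIR+ signal is undetectable, use the detection limit to report a lower bound.

You need two controls. Include cells lacking polymerase, since the derepressed reporter makes some RNA without it, and run an immunoblot to check that both strains induce the polymerase equally.

Could you ever use the convenient continuous cultures? Only if they match the two-hour ratio in the same strain pair, harvested at the same density. With this setup, expect them not to. So start Monday's cultures in raffinose, and write the induction time beside every ratio.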